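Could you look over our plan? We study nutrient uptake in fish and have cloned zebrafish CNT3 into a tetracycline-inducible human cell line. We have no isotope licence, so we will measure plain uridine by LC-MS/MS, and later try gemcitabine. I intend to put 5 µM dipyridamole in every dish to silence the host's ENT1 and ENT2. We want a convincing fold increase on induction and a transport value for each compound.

Hold off on putting dipyridamole everywhere. With plain uridine it can produce your largest induced signal and your poorest fold increase, because the controls rise proportionally more. The spectrometer sees the cells' own uridine, which may accumulate when its exits close. That explanation is untested and the evidence comes from one cell system, so let a pilot decide.

1. Grow induced and uninduced cells on polyornithine-coated 60 mm dishes, with extra dishes for protein.
2. Make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
3. Lay out triplicates for three treatments: no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, an ENT1 blocker), and 5 µM dipyridamole. Each needs its own substrate-free dishes. This comparison matters most.
4. Equilibrate in 4 mL buffer at 37 °C for at least 20 minutes. Switch to 2 mL warm buffer containing the treatment and 10 µM uridine for 10 minutes, leaving uridine out of the blanks.
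5. Rinse four times with 4 mL ice-cold buffer, extract in 1 mL methanol, and express results in pmol/min/mg protein.
6. See whether either drug lifts the blank, which would suggest retained cellular uridine. Keep blanks out of the ratio calculation, because they can make up half the control and subtracting them amplifies scatter.
7. Pick the treatment with the greatest consistent induced/uninduced ratio. I would expect NBMPR, with no inhibitor close behind.
8. Confirm linear uptake with a time course, then calculate clearance as (induced rate − uninduced rate)/substrate concentration. With concentration in µM, this gives µL/min/mg.

Run all three treatments again for gemcitabine, starting at 1 µM for 5 minutes. Its blanks should be negligible, and dipyridamole may well be the best choice there.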